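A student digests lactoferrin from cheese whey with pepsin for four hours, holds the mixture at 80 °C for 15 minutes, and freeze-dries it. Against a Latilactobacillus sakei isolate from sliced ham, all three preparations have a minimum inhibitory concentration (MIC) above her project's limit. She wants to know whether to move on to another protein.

**1. Which step could have hidden a good candidate?**

Heating to stop pepsin can weaken the digest, possibly around twentyfold, although the evidence is narrow. Her replicates agree because all were treated alike.

**2. Why is lactoferricin's heat stability insufficient reassurance?

Her crude digest may contain little lactoferricin and owe its activity to other, more sensitive components.

**3. What should she do before deciding?**

She should split fresh digests, heating one half and bringing the other to pH 8.0 with 1 M NaOH, then match pH and salt. A heated MIC consistently at least four times the unheated MIC suggests real loss.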